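S100B fills an astrocyte's cell body, making it easy to count. At the midline of the mouse corpus callosum it marks nearly every GFAP-positive astrocyte, but laterally it misses many, as co-staining reveals. In general, a detector's success with one subtype cannot guarantee a complete total.

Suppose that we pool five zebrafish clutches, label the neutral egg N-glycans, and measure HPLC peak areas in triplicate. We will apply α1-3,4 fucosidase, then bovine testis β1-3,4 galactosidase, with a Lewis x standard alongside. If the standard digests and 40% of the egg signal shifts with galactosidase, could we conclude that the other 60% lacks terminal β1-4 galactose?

Again, one detector is supplying a total.

| Astrocyte count | Glycan count |
|---|---|
| S100B stain | Bovine galactosidase |
| Midline cells | Ordinary standard |
| Unstained lateral cells | Antennae ending in Galβ1-4Gal |
| Second stain | Mass spectrometry |

Fully capped glycans would land in the 60%, inflating the apparently galactose-free share.

The conclusion is therefore unsafe. The Galβ1-4Gal cap of zebrafish eggs resists the galactosidase and prevents fucosidase from opening up the antenna. Use LC-MS to find hexoses beyond three core mannoses and one galactose per antenna, then seek a Hex2HexNAc1dHex1 antenna fragment by MS/MS. Unlike a co-stain, this does not finish the check, because mass cannot give linkage. Add authentic standards, or methylation analysis and NMR, and report whatever remains undecided as "resistant, unresolved".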